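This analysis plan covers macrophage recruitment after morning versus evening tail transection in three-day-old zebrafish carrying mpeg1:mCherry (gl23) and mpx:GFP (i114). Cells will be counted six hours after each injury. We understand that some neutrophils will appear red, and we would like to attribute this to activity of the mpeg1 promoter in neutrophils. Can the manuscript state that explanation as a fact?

The customary count of all red cells overstates macrophages by including red-labeled neutrophils, which represent about one in seven labeled cells at such wounds. We can state that labeling as fact, but its cause is unknown, so promoter activity cannot be presented as established. The scoring does not depend on the cause. In both groups, cells evenly filled with both colors in single slices will join green-only cells as neutrophils, and red-only cells will be reported as macrophages. The manuscript will give this rule and say that the reason for the red label is unknown.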